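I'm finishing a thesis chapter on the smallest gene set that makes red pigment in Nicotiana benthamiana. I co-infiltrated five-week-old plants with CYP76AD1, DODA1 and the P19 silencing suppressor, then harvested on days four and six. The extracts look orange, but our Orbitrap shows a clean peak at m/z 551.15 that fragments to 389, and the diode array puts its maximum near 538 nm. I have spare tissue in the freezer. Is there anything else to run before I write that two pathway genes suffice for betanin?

Yes, you need a retention comparison with two standards, because your compound is more likely gomphrenin I. You left the sugar transfer to the plant, whose enzymes probably favor betanidin's position 6 over the position 5 needed for betanin. The products have identical formulas, lose the same sugar and absorb alike, so even an Orbitrap leaves the question open. Orange extracts do not exclude either.

1. Obtain gomphrenin I from globe amaranth flowers, plus betanin. Beetroot extract will also locate isobetanin.
2. Extract your ground, frozen tissue on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
3. Run both harvests and the standards together on a C18 gradient that resolves the isomers.
4. Spike the standards into separate portions. Name the peak after the one that merges with it completely.
5. Infiltrate a control that includes a 5-O-glucosyltransferase. It should give betanin and essentially no gomphrenin I.

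The case for gomphrenin I is still slender, so base your sentence on your own match and present the host enzyme as a hypothesis.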